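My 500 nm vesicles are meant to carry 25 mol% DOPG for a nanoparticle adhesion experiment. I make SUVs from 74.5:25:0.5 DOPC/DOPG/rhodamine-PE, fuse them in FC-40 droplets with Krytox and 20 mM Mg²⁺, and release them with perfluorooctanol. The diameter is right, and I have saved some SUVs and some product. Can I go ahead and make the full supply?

Adjust the recipe first. This route retains DOPG roughly three times as well as your other lipids, so your product may be half DOPG.

Analyze both saved samples by LC-MS with internal standards. Each lipid's product-to-SUV signal ratio, divided by that of DOPG, is its relative retention. Divide each target percentage by its retention and rescale the results to total 100%. With retentions of one third for DOPC and dye, you would start at 89.4:10:0.6. This correction is unproven and retention may vary with composition, so bracket that recipe and measure the finished vesicles again.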